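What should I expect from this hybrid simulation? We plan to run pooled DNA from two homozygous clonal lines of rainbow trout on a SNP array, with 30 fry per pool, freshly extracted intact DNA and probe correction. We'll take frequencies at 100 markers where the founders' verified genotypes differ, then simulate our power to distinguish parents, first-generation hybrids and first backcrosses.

People usually ask about degradation first, but your DNA is fresh and intact. The more interesting issue is that one measurement supplies both the parental references and the simulated fish tested against them. An error common to both would be invisible in the score.

With outbred salmon, this matters. Array-typed pools can exaggerate Fst and hence power, probably in part because an uncommon allele present in both populations reads as absent from one. But that requires a marker to be less distinctive than it looks.

Your lines are homozygous clones, with different alleles at every chosen marker. There are no rare shared alleles to lose, and true panel Fst is already 1, its maximum. A pool that reads as fixed is telling the truth.

Expect frequencies at or near 0 and 1, and almost perfect separation of those classes if the markers are spread across the genome. Put the corrected frequencies straight into your simulation.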